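Building the cyclic peptide lactazole with purified enzymes requires removing water at certain sites while sparing another. Letting dehydration finish before adding the ring-closing enzyme modifies that site too, probably because it is merely slow to react. Exhaustive treatment can thus turn the right product into a wrong one.

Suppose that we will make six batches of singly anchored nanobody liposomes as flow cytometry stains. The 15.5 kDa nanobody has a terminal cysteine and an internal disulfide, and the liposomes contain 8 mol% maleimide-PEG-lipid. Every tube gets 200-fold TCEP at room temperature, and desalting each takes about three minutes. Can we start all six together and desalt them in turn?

A queue prolongs treatment, giving reluctant sites time to react. Our counterpart to lactazole's spared site is the buried disulfide, which can apparently open by 15 minutes. Later tubes may therefore couple efficiently but give a 25 kDa product, consistent with three anchors, and the batches would be wrongly treated as equivalent. Lactazole is rescued by adding everything together, but TCEP reacts with maleimide, so here we control the timing.

1. Prepare columns beforehand, along with liposomes containing 4 mol% each of maleimide- and methoxy-PEG-lipid.
2. Stagger the starts so that each tube gets 5 minutes at room temperature, or 15 on ice.
3. Desalt and begin coupling each immediately.
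4. Run every quenched batch on SDS-PAGE before dialysis, looking for mainly 18.5 kDa conjugate and little free nanobody.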